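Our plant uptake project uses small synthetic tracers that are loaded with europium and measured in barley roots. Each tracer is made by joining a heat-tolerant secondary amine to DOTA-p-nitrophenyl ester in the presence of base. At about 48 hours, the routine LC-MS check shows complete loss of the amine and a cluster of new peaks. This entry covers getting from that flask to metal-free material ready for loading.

1. Extract ions for neutral masses of amine + 386.18 + 121.02n, for n = 0 to 3. The heavier members are tracer with extra p-nitrophenyl groups on the chelator, and immediate purification would discard them. If only n = 0 appears, go to step 5.
2. Leave the base and solvent in place, since acidifying or concentrating should slow removal of these groups.
3. **Stir at 70 °C for 3 hours.** This is the step that recovers material, because the adducts break down to the wanted tracer. Try an aliquot first with any unfamiliar scaffold.
4. Analyze a cooled sample for shrinking adducts and a growing product peak. Ignore free p-nitrophenol, which excess reagent also produces. The timing is not optimized, so extend it with hourly checks if needed, stopping if the tracer degrades.
5. Evaporate the cooled mixture and purify on C18 with water/acetonitrile containing 0.1% TFA. Freeze-dry fractions that are at least 95% pure and contain neither adducts nor metal complexes, since an occupied chelator hinders europium loading.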